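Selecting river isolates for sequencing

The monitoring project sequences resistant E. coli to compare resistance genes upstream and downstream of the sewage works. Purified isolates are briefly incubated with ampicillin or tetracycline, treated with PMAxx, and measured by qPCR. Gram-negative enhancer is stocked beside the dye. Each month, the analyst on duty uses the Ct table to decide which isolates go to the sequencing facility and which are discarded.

1. Keep all isolates until staining is validated for each drug. After ampicillin, enhancer can silence resistant cells, so their genes would never reach the comparison.
2. Test known resistant and susceptible strains, with and without drug, using no dye, dye alone, and dye plus 1× enhancer. Live and heat-killed controls are insufficient because the error requires drug exposure.
3. Compute ΔCt as Ct with dye minus Ct without dye. This separates dye entry from differences in DNA amount.
4. Adopt the condition that gives exposed resistant cells a live-like ΔCt and susceptible cells a clearly larger one. Expect dye alone for ampicillin. Expect tetracycline to need enhancer, without which susceptible isolates can waste sequencing slots.
5. Run both exposed strains with every batch to catch failures. If either misbehaves, or an ampicillin signal vanishes with unvalidated enhancer, mark the result indeterminate, repeat correctly, and confirm by broth microdilution.
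6. Check the screen against microdilution on local isolates before discarding any. Its evidence base is small, and performance may vary with resistance mechanism.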